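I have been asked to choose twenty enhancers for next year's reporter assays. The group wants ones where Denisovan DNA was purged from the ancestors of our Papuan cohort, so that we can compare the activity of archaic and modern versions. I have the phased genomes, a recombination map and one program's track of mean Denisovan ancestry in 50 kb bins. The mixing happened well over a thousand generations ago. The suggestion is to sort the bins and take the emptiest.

Before ranking anything, I need to know whether another caller would find the same bins empty. At this age, callers tend to agree weakly over tens to hundreds of kilobases, and well only across several megabases. High recombination leaves short tracts that can be missed in every carrier, so our large cohort won't protect me. I could spend the budget on blind spots.

I'll run two more callers and build frequencies from both mean posteriors and thresholded calls. After putting everything on one even grid, I'll split each chromosome by scale with the maximal overlap Haar wavelet transform, since plain bins mix broad and local variation. Correlating coefficients between maps, with chromosomes weighted by length and jackknifed, will show where agreement begins. There is no universal cutoff to borrow.

Next I'll correlate each map with recombination, scale by scale. A negative fine-scale value, especially one that moves with the threshold, would suggest detection bias without proving it.

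If agreement starts at megabases, I'll deliver broad depleted regions and pick enhancers within them on independent functional evidence.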